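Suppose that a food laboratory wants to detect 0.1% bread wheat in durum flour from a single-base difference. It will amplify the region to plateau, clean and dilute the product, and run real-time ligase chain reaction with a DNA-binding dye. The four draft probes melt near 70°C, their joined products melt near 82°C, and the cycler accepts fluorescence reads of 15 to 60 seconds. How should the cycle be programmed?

Uneven DNA yield from flour is the obvious concern, but amplifying to plateau evens out the input.

Less obvious is that every measurement takes place in a working reaction mixture. An enzyme goes on acting during a pause for observation, and where products become templates, even its rare errors multiply. Heat offers incomplete protection, because a melting temperature marks the midpoint of a transition, and strands still pair fleetingly above it.

In this assay, the pause is the hold that melts free probes before fluorescence is recorded. The ligase probably uses that time to join probes briefly bound to durum DNA or to each other. Pure durum would then cross threshold early, and lightly adulterated flour would be indistinguishable from it. With pooled genomic DNA, ten extra seconds can worsen detection and quantification limits about threefold, even 5–10°C above the probes' predicted melting temperatures. For flour, this is a suspicion to be tested.

The laboratory should therefore use the shortest read that gives reliable fluorescence, trying 15 seconds at about 75°C, after 6 seconds of ligation at 54°C. It should also trim one probe on each strand to melt at 65–67°C. To settle the matter, it should run known mixtures and about 25 pure durum samples at that hold and at one ten seconds longer. If the read contributes background, the shorter program should delay the pure samples and reveal smaller admixtures.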